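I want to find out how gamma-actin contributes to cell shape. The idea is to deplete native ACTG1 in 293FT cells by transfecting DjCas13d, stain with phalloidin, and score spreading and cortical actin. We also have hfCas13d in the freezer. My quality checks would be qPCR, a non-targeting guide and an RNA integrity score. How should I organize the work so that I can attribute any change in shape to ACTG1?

An excellent RNA integrity score can come from cells in which DjCas13d has thrown hundreds of genes off their normal levels. This happens with abundant targets, and ACTG1 is one. A change in shape could therefore reflect collateral damage, which your non-targeting guide would not reproduce because it has no target to activate the enzyme.

Settle the enzyme before you image. Give DjCas13d and hfCas13d the same plasmid dose, with three ACTG1-guide replicates and three non-targeting replicates apiece. After 48 hours, verify depletion and submit all twelve samples for RNA-seq at roughly 25 million reads each. Compare each enzyme only with its own control. Skip a fluorescent reporter screen, since nobody can yet vouch for its ranking when the target is a native transcript.

Expect hfCas13d to disturb far fewer genes, even if the integrity scores match. Sequencing cannot tell directly cut transcripts from responses to actin loss, so test any phenotype by rescue with guide-resistant ACTG1.

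Do the phalloidin work with whichever enzyme depletes ACTG1 sufficiently while leaving the transcriptome quieter.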